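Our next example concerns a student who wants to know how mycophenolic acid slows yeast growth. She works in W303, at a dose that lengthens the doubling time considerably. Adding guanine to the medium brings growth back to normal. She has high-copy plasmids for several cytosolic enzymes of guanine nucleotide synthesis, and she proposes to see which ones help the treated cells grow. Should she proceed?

She should. Host choice becomes a worry when the affected system may have capacity to spare. That is the suspected reason why extra mitochondrial ferredoxin protects Hap1-defective yeast from copper yet does nothing detectable for W303. But notice the guanine. It tells us that her cytosolic pathway already limits growth at this dose, so she has no reason to seek weaker mitochondria. She keeps W303, grows three independent sets with and without drug, calculates ln(2)/doubling time, and follows up the plasmids that outperform empty vector specifically under treatment.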